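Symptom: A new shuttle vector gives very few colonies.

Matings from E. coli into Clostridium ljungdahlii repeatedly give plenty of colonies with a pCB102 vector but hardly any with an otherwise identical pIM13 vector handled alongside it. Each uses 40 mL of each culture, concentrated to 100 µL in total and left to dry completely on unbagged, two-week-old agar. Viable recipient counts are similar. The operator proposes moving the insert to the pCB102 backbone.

Colonies arise when a recipient receives a plasmid through cell contact and then maintains it under selection. Contact can be limiting when fresh agar, a large volume or bagging keeps a mating wet, especially with few cells. Here, plentiful cells dried completely in a small volume on aged plates, so excess water does not explain the shortfall. The straightforward reading holds: the replicon is the likely cause. Move the insert to pCB102, keep the mating procedure unchanged, and confirm intact transfer by recovering the plasmid into E. coli and digesting it.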